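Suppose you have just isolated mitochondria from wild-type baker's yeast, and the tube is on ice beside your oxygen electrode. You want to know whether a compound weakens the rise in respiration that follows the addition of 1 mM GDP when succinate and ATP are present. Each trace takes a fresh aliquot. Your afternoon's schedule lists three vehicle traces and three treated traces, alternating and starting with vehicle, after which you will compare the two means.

The rise you are measuring comes from nucleoside diphosphate kinase, which turns ATP and GDP into GTP and ADP. The mitochondria then consume oxygen to phosphorylate that ADP. But a fresh preparation can respond much more strongly the first time. Expect about 2.3 times baseline once, then about 1.25 times baseline for hours.

Think about what that does to your means. If a later increment is one unit, the first is about five. Your controls average seven thirds, so an inert compound appears to inhibit by nearly 60%. Shuffling the order only changes which group gets the five.

So here is what you do. Use 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, with no phosphorylation inhibitors, and add ATP before succinate to steady the baseline. Run an untreated GDP trace, having already decided to report it by itself. Note the time since isolation for this and every other trace.

After 15–30 minutes, start running vehicle. For each trace, subtract its baseline from the rate after GDP, and keep going until two successive increments agree within your normal repeatability. Only now do you interleave vehicle and compound in balanced order, and only those traces enter your means. The signal will be small, around 50 nmol O/min/mg, so let its scatter set your replication. Close with vehicle to show that the level held.

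If the weak response worries you, follow GDP with 1 mM ADP, which should bring respiration to about twice baseline. Oligomycin or carboxyatractyloside should abolish GDP stimulation, but save them for last because they can linger in the chamber.

These figures rest on one strain in one laboratory at 1 mM GDP. We do not know whether time or run order causes the decline, which is why you must measure the plateau even if you have waited.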